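Read mapping lets geneticists measure duplicated DNA by matching short sequenced fragments to a known genome. Fragments from heavily altered introns, the stretches between a gene's exons, find no match. Only the conserved exons register as duplicated, and the copy's length is underestimated.

Food laboratories trace Listeria by testing isolates for a gene characteristic of the suspect lineage. Members of the very same clone can lack this gene, so they test negative and are left out. Both procedures depend on a feature that only part of the real target possesses.

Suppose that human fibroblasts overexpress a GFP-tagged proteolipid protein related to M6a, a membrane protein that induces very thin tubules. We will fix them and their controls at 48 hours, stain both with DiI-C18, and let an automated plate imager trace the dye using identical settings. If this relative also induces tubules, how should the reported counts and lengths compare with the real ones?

Everything measured must first pass a single recognition step, although the treatment may change what there is to recognise.

- **The requirement:** A read must match, an isolate must carry the marker, and a protrusion must take up dye.
- **Partial misses:** Unmapped introns shorten a duplicate, as dark tips would shorten a tubule.
- **Complete misses:** Negative isolates leave the tally, as dark tubules would.

Suspect low counts and lengths, chiefly in the overexpressers, and hence an understated effect. DiI can underfill M6a's own tubules, but the evidence is qualitative and the mechanism unproven.

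To settle it for this relative, trace the same cells separately by GFP and DiI. For the main comparison, have the imager follow GFP, with controls expressing a GFP-tagged surface protein that forms no tubules. Alternatively, combine red tags with NBD-C6-sphingomyelin, which gets further along M6a tubules, and validate it likewise. Neither label restores protrusions lost during fixation, so compare live and fixed tag counts and lengths in both groups, and image the plates live if either falls.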